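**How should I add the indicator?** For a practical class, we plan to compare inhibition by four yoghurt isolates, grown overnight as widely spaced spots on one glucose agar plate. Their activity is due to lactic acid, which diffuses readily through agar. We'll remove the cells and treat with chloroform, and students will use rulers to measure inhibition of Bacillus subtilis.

**Best answer**

Pouring anything across neighbouring deposits raises the possibility of mixing them. Rinsing printed gene-delivery arrays, for example, can contaminate adjacent spots, possibly by shifting loose vector or cells. Molten overlays apparently do something similar to certain poorly diffusing Bacteroides peptides, giving streaks and patches far from the producer.

For that to happen, the inhibitor has to be concentrated on the surface. Lactic acid spreads into the gel as the spots grow, so expect ordinary halos centred on their sources. Air off the chloroform, mix the indicator into cooled molten soft agar, and pour as usual. Let it set, incubate, and have the students measure each halo's diameter.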